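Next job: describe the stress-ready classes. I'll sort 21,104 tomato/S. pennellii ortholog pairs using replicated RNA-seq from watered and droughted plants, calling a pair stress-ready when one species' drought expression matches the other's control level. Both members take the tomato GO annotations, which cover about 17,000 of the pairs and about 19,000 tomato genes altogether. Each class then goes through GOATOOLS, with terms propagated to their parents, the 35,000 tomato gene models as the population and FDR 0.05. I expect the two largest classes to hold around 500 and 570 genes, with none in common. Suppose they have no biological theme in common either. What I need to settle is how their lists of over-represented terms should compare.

Let's first ask what a class with no theme at all would return. If we drew 500 genes at random from the stated population, FDR control should usually leave us with no significant terms. Chance alone is therefore a poor reason to expect two matching lists.

But our classes can only come from the ortholog pairs. About 17,000 of those 21,104 are annotated, or 81%, compared with 19,000 of the 35,000 gene models, or 54%. GOATOOLS keeps unannotated genes in the population total, so any set of our orthologs starts with an average enrichment of about 1.5-fold simply because it is better annotated.

Is that enough to matter? For a narrow term covering 1% of the genome, we expect five genes in 500 and see about seven, which is unremarkable. For a term covering 10%, we expect 50 and see about 74, roughly three and a half standard deviations high. At 20%, we expect 100 and see about 148, more than five standard deviations high. Propagation to parents creates just such large terms, and the strongest will comfortably survive correction. Having no genes in common gives us no protection, because both classes inherit the same bias. Requiring measurable expression probably adds to it, by favouring conserved, well-characterised genes.

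So we should expect the two lists to overlap substantially even without a shared biological theme. Both should contain broad terms such as cellular process, metabolic process, binding and catalytic activity, often at around 1.5-fold enrichment, while any real class-specific terms appear alongside them. That overlap would not be evidence of a common stress-ready programme. We should rerun with the population restricted to ortholog pairs that passed our expression filters and could have been classified, ideally keeping only annotated genes in both the classes and the population. The shared generic terms should then largely vanish, leaving lists that are mostly distinct, and possibly short or empty.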